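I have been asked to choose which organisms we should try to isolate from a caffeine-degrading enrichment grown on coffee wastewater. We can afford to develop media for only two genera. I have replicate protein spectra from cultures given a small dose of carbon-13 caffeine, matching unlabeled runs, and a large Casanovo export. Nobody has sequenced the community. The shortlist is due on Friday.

My shortlist depends on labeled peptides pointing to their real owners, so I will build the database only from predictions scoring above 0.99. If I used the whole export, misread sequences of identical mass could steal spectra from correct ones while passing the decoy test. A good candidate genus might disappear, and pruning the hits would not recover it. I may well gain more true labeled identifications than I give up. Before ranking genera, I will rerun the search at nearby thresholds and keep the one with the most replicated labeled peptides matching plausible references.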